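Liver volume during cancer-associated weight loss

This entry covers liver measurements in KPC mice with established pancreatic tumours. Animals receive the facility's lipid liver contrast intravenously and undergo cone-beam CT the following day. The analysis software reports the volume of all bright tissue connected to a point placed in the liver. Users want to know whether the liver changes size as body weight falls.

1. Locate the tumour by ultrasound first. Despite poor perfusion, KPC tumours accumulate the liver agent Fenestra LC, and patches can match liver by 24 hours.
2. Exclude the entire mass by shape and position before measuring, because bright tumour touching liver inflates the volume.
3. Repeat this exclusion on follow-up scans, since enhancement can persist for at least six days.
4. At necropsy, image a tumour alongside liver, spleen and kidney to verify uptake, because the evidence is sparse and other lipid agents may behave differently.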